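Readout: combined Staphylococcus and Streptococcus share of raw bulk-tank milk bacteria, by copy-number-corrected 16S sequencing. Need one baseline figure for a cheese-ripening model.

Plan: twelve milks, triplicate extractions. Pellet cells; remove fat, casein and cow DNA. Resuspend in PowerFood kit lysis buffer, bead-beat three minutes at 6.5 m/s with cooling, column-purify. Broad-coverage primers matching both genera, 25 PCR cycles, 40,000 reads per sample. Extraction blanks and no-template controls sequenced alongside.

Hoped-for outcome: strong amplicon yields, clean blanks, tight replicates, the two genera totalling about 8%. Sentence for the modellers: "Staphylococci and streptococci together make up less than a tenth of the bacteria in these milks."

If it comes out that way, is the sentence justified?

If the two genera really make up 8%, you would expect just the results you describe. The question is whether a true share of, say, 15% could produce them too.

Reagent contaminants could dilute their share, but clean blanks and strong yields would dispose of that. Matching primers, modest cycling and copy-number correction address the main amplification biases. Counting error is negligible, since 8% of 40,000 reads is 3,200.

That leaves the steps before PCR. Staphylococci and streptococci have thick walls and are harder to break than Gram-negative milk bacteria such as Pseudomonas. Your bead-beating is vigorous and may open most of them, but nothing in the plan measures that. Bacteria can also leave with the fat and casein, and need not do so in equal proportions. Either loss could go unnoticed, because the other organisms would supply plenty of DNA, the blanks would stay clean, and all three extractions would repeat the same bias.

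It would not take much to matter. If these cocci are recovered half as efficiently as everything else, a true 15% reads as about 8%. Even at 78% relative recovery, a true 10% reads as 8%. Vigorous beating alone cannot exclude a shortfall that small, so the hoped-for outcome would not yet justify a sentence about the bacteria in the milk.

Before running the twelve, add independently counted whole cells of a representative Staphylococcus, a Streptococcus and an easily lysed Gram-negative reference to portions of a few raw milks, well above their native levels. Let them equilibrate in the cold milk, then take them through the entire procedure alongside unspiked portions. A purified DNA standard would bypass the very steps in doubt. Use the relative recoveries to correct your baseline, allowing for the possibility that cultured cells behave somewhat differently from native ones, and give the modellers "less than a tenth" only if the corrected figure and its uncertainty stay below 10%.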